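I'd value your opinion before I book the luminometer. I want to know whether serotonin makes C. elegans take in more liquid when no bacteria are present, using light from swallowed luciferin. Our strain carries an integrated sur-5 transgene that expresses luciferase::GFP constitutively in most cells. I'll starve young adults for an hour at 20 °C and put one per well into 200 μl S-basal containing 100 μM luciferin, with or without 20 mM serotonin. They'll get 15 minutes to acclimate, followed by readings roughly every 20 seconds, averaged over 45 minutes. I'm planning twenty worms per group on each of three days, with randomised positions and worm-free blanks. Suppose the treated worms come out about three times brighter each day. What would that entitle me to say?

Light output depends on luciferin reaching the tissues, on the amount of luciferase, and on ATP and oxygen. With only 100 μM outside and a small fraction of that likely to reach the cells, substrate delivery should be limiting. The cuticle is a poor route of entry, so swallowing is the main way to increase the supply.

Serotonin might instead raise the amount of reporter. To explain the result, it would have to roughly triple an existing pool of constitutively expressed protein across most of the body within an hour, and sooner still to triple the average. That is implausible in starved adults at 20 °C. A small change would leave the conclusion intact, and the GFP fusion offers an easy check if one is wanted.

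Serotonin could also alter ATP through its effects on movement and metabolism. However, the groups share the same short fast and neither receives food, so a rise sufficient to triple the light is unlikely. By contrast, stimulation of pharyngeal pumping is an established action of serotonin, and a severalfold increase from the low rate without food is reasonable.

A reproducible threefold increase would therefore support the statement that 20 mM serotonin increases liquid ingestion in briefly starved young adults without bacteria, as measured by luciferin uptake. The figure should be reported as threefold greater luminescence, since absorption and enzyme kinetics need not make light exactly proportional to the volume swallowed. The design answers the question, and the luminometer can be booked.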